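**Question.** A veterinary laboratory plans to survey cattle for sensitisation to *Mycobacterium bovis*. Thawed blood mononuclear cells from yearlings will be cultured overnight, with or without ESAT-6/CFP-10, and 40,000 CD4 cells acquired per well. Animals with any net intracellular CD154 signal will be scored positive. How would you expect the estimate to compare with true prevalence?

**Model answer.** The score is a difference between two counts of a general activation marker. If its baseline is high, random variation and non-specific stimulation produce positive differences without immune memory. The estimate may therefore be too high, making unexposed herds look exposed.

In comparable human assays, subtracted CD154 alone can greatly overcount sensitisation. The explanation is unknown and laboratories differ, so its behaviour in cattle needs testing.

The laboratory should call responders on cells making IFN-γ, TNF or IL-2, provisionally requiring both a false discovery rate of at most 0.01 and three or more times background. It should run known infected cattle and animals from tuberculosis-free herds identically, and accept a readout only if it distinguishes them.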